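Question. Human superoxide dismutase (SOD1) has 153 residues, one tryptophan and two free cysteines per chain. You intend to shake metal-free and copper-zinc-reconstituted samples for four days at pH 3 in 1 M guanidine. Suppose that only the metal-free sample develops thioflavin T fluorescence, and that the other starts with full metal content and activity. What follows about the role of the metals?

Model answer. The design assumes that a chemical treatment performs a single transformation. Other groups may react, however, giving a product that the chosen tests cannot distinguish. Thus demethylating a sulfur-bearing biaryl can remove a sulfur as well, while its methyl signals disappear exactly as hoped.

Here copper can catalyze irreversible cysteine oxidation, which neither measurement detects. Cell-metalated SOD1 can aggregate under these conditions, so oxidation probably contributes to a total block, though that link is correlational.

It follows only that the reconstituted preparation gave no fluorescence rise in four days. Assigning this to metals requires a maleimide-PEG thiol count against as-isolated protein, plus a control that avoids or undoes reconstitution. I would assay as-isolated protein of measured occupancy, and test whether removing the added metals restores aggregation.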